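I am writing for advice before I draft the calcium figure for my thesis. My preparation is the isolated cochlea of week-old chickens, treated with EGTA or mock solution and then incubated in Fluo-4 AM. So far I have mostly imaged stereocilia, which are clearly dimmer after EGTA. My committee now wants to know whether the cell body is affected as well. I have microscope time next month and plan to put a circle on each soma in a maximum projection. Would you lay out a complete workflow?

Replace the projections with side views, and take your numbers from the basal half of the soma. A maximum projection favors the brightest structures, which here are puncta beneath the cuticular plate. They seem to be dye held in mitochondria and vesicles, and they stay bright after EGTA. With a trapped fraction f of control signal and a true cytosolic ratio r, you would measure f + (1 − f)r, and might see almost no effect.

1. Load for 15 minutes at room temperature. This lessens trapping, although some remains.
2. Image in 0.5 mM calcium, collecting stacks through entire cells. Check soma exposure separately, because your bundle settings may saturate it, and match settings between groups.
3. Reslice along the cells' long axes. Plot intensity from bundle to base in several mock and EGTA cells, and mark the depth the puncta reach.
4. Set each box from the midpoint of the soma to just inside the basal pole. If puncta go deeper, lower the top edge using one rule throughout. Measure bundles on their own.
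5. Reject very bright, extruding cells and any with splayed bundles. Decide by shape, since both injury and EGTA dim bundles.
6. Record integrated density for equal-sized boxes, or mean intensity otherwise, and normalize to the matched mock mean.
7. Run 100 µM tubocurarine as an independent way of stopping transduction.

Anticipate losing about half the basal fluorescence, with considerable scatter among cells. The base probably responds because the cell hyperpolarizes, closing basolateral voltage-gated calcium channels. If only bundles dim, inspect your boxes for puncta before calling the soma unchanged.

Present these as uncalibrated ratios. The expectation rests on one kind of preparation and the trapping explanation is inferred, so repeat step 3 whenever you change dye or loading, and do not assume the same response in endolymph-like calcium.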